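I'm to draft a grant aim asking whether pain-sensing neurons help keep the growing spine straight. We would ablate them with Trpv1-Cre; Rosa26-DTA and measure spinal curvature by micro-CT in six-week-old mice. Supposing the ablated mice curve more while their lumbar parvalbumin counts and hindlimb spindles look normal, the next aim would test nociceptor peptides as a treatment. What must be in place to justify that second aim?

The peptide aim depends on blaming nociceptors, and those controls can't get me there. Trpv1-Cre recombines in a subset of proprioceptors that, in newborn mice, supply back muscles and contact median motor column neurons. That is the very circuit I'd need to exclude for a spinal phenotype. Hindlimb spindles don't sample it, and back-type cells are only around one in ten proprioceptors at L3-L4. Whether this ablation alters posture is an open question, so I can't assume a proprioceptive cause either.

I'll put a six-week Ai14 map first. We'll search thoracic and lumbar ganglia for labeled parvalbumin neurons, and both motor columns for labeled VGLUT1 boutons on ChAT-positive cells. If proprioceptors are labeled, our starting comparison will be erector spinae endings, median column boutons and T6-T9 counts in ablated mice versus littermates, together with the limb measures. I won't let normal thoracic totals decide it, since they might conceal a partial loss.

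The peptide work will be conditional on those results. If back innervation is reduced, I'll attribute any curvature only to ablation of the Trpv1 lineage, and separate the two populations before testing a treatment.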